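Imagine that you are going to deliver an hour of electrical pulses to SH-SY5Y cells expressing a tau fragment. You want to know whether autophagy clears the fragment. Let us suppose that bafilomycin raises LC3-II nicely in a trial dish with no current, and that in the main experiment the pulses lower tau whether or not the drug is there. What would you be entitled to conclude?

You could conclude that tau falls, but you could not yet exclude autophagy. Your evidence for the block comes from a dish that was never stimulated. In these cells, stimulation can bring LC3-II down to about vehicle level despite bafilomycin treatment. Probably the block weakens, although other explanations remain possible.

So ask the stimulated dishes. Take your tau-expressing cells and give vehicle or bafilomycin, each with pulses or an identically handled sham. Leave the drug in, and harvest everything the moment the pulses finish. Now blot for LC3-II. How far does the drug raise it above vehicle under sham, and how far under stimulation?

If even the sham rise is unclear, fix your drug or assay. If the rise clearly shrinks with stimulation, autophagy is still on the table. Exclude cell damage, then try another dose and then another blocker, checking each the same way because neither is certain to hold. When the rise is clear and at least as large with stimulation, count the continuing tau loss as evidence against autophagy.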